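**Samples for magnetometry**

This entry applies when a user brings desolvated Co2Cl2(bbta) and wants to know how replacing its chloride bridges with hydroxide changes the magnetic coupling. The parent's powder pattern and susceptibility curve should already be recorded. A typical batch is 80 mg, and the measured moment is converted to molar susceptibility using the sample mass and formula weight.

1. Choose 1 M aqueous ammonia as the base. The literature KOH treatment can form Co(OH)2, which contributes its own magnetic signal and invalidates the conversion from mass to moles.
2. Immerse 80 mg in 80 mL for 24 hours at room temperature. Ammonia maintains only a few millimolar hydroxide, which probably helps cobalt stay bound to the linker.
3. Filter and renew the solution until three soaks are complete, because removing released chloride drives the exchange onward.
4. Leave the solid in water for three days with daily changes to remove leftover base. Continue if the water tests basic.
5. Rinse with methanol, evacuate for 12 hours at 160 °C, and load under nitrogen, since adsorbed guests distort the mass.
6. Measure chlorine, and add a soak if much remains, because unexchanged bridges also affect coupling.
7. Assess purity separately, as this preparation has a mixed record between laboratories. Inspect the powder pattern for Co(OH)2 and compare the composition with the calculated 23.25% C, 1.30% H and 27.11% N. Low carbon and nitrogen point to inorganic contamination or water.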